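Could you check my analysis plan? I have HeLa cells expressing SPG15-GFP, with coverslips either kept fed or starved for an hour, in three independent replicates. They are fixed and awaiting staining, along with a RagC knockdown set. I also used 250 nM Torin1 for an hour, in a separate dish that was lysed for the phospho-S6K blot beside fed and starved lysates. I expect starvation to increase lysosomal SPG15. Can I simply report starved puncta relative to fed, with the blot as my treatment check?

Count SPG15 puncta per cell and divide the starved mean by the fed mean within each replicate, just as you propose. That ratio answers your question.

Trouble arises when an mTOR inhibitor stands in for starvation in a localisation experiment. The drug traps mTORC1 on lysosomes and sends SPG15 below its fed level, possibly through competition. Your Torin1 went only into a dish used for the blot. None of the imaged cells received it, and it is a suitable control for loss of S6K phosphorylation. You can proceed in the ordinary way.

1. Stain all coverslips from a replicate together for GFP and LAMP1. Antibody amplification helps if expression is near endogenous, because the faint fed puncta supply your denominator.

2. Choose fields in the LAMP1 channel and acquire them with identical settings. Check that the brightest SPG15 puncta are not saturated.

3. Use the RagC knockdown to see what the assay reports when recruitment is lost. Choose one detection threshold and apply it to every condition.

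4. Outline the cells and count SPG15 puncta that overlap LAMP1. Keep cells with no puncta in the average. Whole-cell brightness will not tell you how much protein has moved.

5. Calculate the three starved-to-fed ratios and show each one. Treat the independent replicates as your sample size for any statistics.

6. Blot for phosphorylated and total S6K. The starved lane should lose phosphorylation relative to the fed lane, with the Torin1 lane showing what strong inhibition looks like.

If the ratios are consistently above one and the blot confirms the treatment, report that an hour of starvation increases lysosomal SPG15 in these cells. That conclusion needs no extra drug conditions.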